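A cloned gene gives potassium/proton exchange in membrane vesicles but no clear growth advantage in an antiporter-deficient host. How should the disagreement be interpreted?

The results are compatible. Vesicles show that the protein can exchange K+ for H+, whereas rescue requires that exchange to limit growth. The likely explanations, in order, are these.

1. The growth test isn't selective. Sodium antiporter mutants such as KNabc retain other potassium efflux routes, which is probably why the KCl in LBK lets even the empty vector grow at pH 8.0. Try tryptone and yeast extract buffered to pH 8.0 with no added potassium or sodium, and read at 24 hours. Raising the pH to 8.5 instead can stop real positives too. A low-affinity transporter may need added KCl, so also test 87 mM at pH 8.0, and 0.8 to 1.0 M at pH 7.0 with osmotically matched sorbitol controls.
2. Expression is too low or burdensome. Titrate the inducer, and suspect toxicity if the clone lags in permissive medium.
3. The transporter works poorly under cellular conditions. Measure its pH profile and apparent Km, remembering that the buffer around everted vesicles represents the cytoplasm, normally near pH 7.6.
4. The vesicle signal comes from host proteins. Compare independent preparations with empty vector and a mutant in a conserved acidic residue, at similar initial quench.

The quickest discriminator is a known K+/H+ antiporter in the same vector. If it also gives no advantage, the growth assay is uninformative. If it rescues, examine your protein's expression and kinetics.

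Should rescue remain absent while the vesicle controls hold, report K+/H+ antiport activity in vitro and leave the physiological role open. Deletion and complementation in the native organism is then the better test.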